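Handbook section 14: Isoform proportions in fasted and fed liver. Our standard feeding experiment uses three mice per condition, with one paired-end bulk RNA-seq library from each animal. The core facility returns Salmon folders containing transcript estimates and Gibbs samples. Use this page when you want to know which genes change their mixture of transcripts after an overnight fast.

A hurried satuRn run could wrongly suggest that nothing switches, since it detects little with three to five replicates.

1. Import with catchSalmon and calculate `catch$counts / catch$annotation$Overdispersion` to remove excess variance from ambiguous reads.
2. Filter, normalize, and run glmQLFit and diffSplice (edgeR 4.6 onward) for greater power with controlled false discoveries.
3. Reuse divided counts for limma or DEXSeq, which benefit. DRIMSeq stays too liberal.
4. Keep raw estimates for satuRn, because dividing worsens its rankings.
5. Confirm that ambiguous transcripts rejoin the dispersion trend after division, since findings elsewhere are mixed.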